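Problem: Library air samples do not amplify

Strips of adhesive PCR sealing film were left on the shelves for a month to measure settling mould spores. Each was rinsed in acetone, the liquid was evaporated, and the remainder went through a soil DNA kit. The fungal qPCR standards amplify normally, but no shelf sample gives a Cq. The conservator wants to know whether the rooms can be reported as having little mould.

Blank results like these can arise when spores are caught but their DNA never survives the route from solvent soak to dried residue. Even heavily loaded film can read negative, so draw no conclusion about the rooms.

Collect fresh strips and bead-beat the film itself. Use an adhesive that stays intact, such as Microseal 'B'. Loosely fold a 3 × 1 cm piece into a PowerSoil Pro tube, add 800 µL of lysis buffer, beat, and finish the kit. Before trusting any negative, confirm that spiked film roughly matches the same spores extracted alone.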